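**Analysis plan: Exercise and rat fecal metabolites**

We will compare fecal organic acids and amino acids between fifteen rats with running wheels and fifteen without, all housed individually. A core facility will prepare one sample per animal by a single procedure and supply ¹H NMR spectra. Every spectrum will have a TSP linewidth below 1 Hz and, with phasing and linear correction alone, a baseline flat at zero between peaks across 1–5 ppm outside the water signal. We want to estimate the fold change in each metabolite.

**Rationale.** Fecal integrals can mislead when peaks rest on broad background that varies among samples, as happens with unfiltered fecal water and Bligh–Dyer extracts from rats and chickens. Such material calls for 3 kDa filtration of fecal water or, failing that, carefully checked baseline subtraction. Our spectra will already lie at zero through the relevant region and have sharp TSP. There is therefore no extra area to remove, and standard integration is appropriate.

**Procedure.**

1. An analyst unaware of group assignments will reference each spectrum to TSP at 0 ppm and view the set at a common scale as part of ordinary intake. Processing will be limited to phasing and linear baseline correction.
2. Metabolites will be assigned from chemical shifts and multiplicities. One resolved signal per compound will be selected, avoiding residual water. Compounds without a resolved signal will be listed as identified but will not be quantified.
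3. Integration limits will be fixed before the groups are revealed and applied consistently to all thirty spectra.
4. Each area will be divided by its proton count and expressed relative to the TSP area divided by nine. Values will then be adjusted for the amount of TSP, dilution and fecal mass.
5. Log-transformed values will be compared by Welch's t test, with the rat as the experimental unit. We will report ratios of geometric means with 95% confidence intervals and control the false discovery rate at 5% using the Benjamini–Hochberg procedure.

**Scope.** Results will be presented as relative differences under one shared preparation. Losses during preparation are a separate matter that a flat baseline cannot address, so we will make no claim about absolute fecal content.

**Decision.** We will integrate the spectra as supplied, with no further sample cleanup or background subtraction.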